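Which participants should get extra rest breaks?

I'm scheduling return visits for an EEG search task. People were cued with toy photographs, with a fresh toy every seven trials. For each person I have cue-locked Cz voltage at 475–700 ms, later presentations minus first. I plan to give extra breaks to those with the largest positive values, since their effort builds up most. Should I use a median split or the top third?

Hold off on either cutoff, because your ranking assumes a growing late positive component. Photographs can produce a negative slow wave there, so your highest scorers may be those whose negativity shrank most.

Average over presentations and inspect mastoid-referenced Fz, Cz and Pz alongside a scalp map. If the wave is negative and frontocentral, relabel your difference as a reduction. Quantify the earlier N2 (200–250 ms) and N400 (350–450 ms) on their own, as familiarity might contribute. This wave isn't an established effort measure, so assign breaks using performance and fatigue ratings.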